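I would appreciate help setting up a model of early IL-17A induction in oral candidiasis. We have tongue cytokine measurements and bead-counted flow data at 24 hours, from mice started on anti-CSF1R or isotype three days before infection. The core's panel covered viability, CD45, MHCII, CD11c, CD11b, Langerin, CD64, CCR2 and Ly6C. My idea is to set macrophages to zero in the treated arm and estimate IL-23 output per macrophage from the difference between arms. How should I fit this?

Replace that zero with measured counts before fitting anything. Brief blockade clears macrophages from many organs, but in the infected tongue it chiefly removes Langerin⁺ dendritic cells. Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells remain close to control abundance, so your model would assign the missing cytokine to cells that are still present.

Start by partitioning live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b, keeping Ly6C⁺CCR2⁺ recruits as their own compartment. Do not pool on CD64, which is also high on tongue Langerin⁺ cells. Convert each subset to cells per tongue, and enter those values for both infected arms. This also checks the expected pattern, which has only limited support.

If only Langerin⁺ cells decline, calculate their apparent per-cell contribution as (control IL-23 − treated IL-23) / (control Langerin⁺ count − treated Langerin⁺ count), using group means and bootstrapping over mice.

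That estimate assumes other sources are unchanged, so test its sensitivity to partial macrophage loss and reduced output from survivors. If macrophage numbers barely differ between arms, this contrast cannot identify output per macrophage.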